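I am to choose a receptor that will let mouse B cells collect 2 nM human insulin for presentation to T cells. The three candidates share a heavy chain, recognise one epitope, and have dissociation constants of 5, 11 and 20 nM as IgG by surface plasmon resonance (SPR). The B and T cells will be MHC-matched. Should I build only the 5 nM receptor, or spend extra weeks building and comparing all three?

The usual worry in a presentation assay is whether the B cells carry the right MHC, but the matching takes care of that.

I am less comfortable with where the numbers come from. They describe one form of a molecule, and I shall be using another. Carrying a ranking across assumes that the change affects every candidate about equally. When candidates are close, even a modest unequal effect, or some measurement error, can shuffle them.

Mine span only fourfold, and they are going from soluble IgG to a receptor in a membrane. Among anti-insulin antibodies, the nominally weaker of two close clones can hold insulin much longer on a B cell. The evidence is narrow and nobody knows the cause, so I can't say which of mine, if any, would gain. By building only one, I could discard the best collector and then blame weak T cell responses on antigen processing.

So I'll build all three, because soluble affinity can misrank B cell receptors even with monomeric antigen and equal receptor numbers. I'll add a nonbinding receptor, stain surface immunoglobulin with a Fab, and use one narrow gate throughout. I'll titrate singly biotinylated insulin from 0.1 nM to saturation, then repeat with unlabeled insulin, detected by a noncompeting antibody after quick, identically timed washes. A chase with excess unlabeled insulin will give each receptor's half-life for labeled antigen. The clone with the highest occupancy near 2 nM, supported by its half-life, goes into the presentation assay.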